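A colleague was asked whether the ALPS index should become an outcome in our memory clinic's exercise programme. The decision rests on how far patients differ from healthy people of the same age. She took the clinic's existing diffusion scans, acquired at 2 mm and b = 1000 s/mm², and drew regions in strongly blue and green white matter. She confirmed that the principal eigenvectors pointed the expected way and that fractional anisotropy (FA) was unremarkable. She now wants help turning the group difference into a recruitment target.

A recruitment target calculated now could rest on an exaggerated difference. A minority of left–right fibres raises Dxx while leaving colour, the principal eigenvector and FA almost unchanged, so her checks would not catch them. They can inflate a healthy person's index by something like a tenth, which rivals a disease effect. The inflation may be smaller in advanced degeneration, so subtracting group means need not remove it. Since sample size scales with the inverse square of the difference, this could matter greatly.

She should redo the placement first.

1. Calculate λ2/λ3, the middle eigenvalue over the smallest, from the existing tensors.
2. Make a second colour FA map with ratios above 1.8 blacked out. Confirm on a few pilot scans that known crossings disappear and coherent tracts survive, then freeze the threshold.
3. Hide diagnoses and other participant details. With both maps open, find the slice at the lateral ventricle bodies that best distinguishes blue projection fibres from green association fibres.
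4. On the darkened map, draw a 2 × 2 voxel region in each band in each hemisphere. Relocate any that includes a black voxel or lesion.
5. Calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc), and do the same for an independent, blinded placement on the ordinary map.
6. Work out the group difference, standard deviation and recruitment target both ways, and present both.

Adjusted values should be lower and will usually vary less. If the gap between groups narrows, part of the original gap may reflect fibre architecture, and she should not budget on it.

The proposal should admit that support for this adjustment is limited. It misses small crossing fractions and angles under about 50°. Because λ2/λ3 resembles ALPS itself, it may also discard real perivascular signal. Even the adjusted outcome cannot be presented as validated glymphatic function.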